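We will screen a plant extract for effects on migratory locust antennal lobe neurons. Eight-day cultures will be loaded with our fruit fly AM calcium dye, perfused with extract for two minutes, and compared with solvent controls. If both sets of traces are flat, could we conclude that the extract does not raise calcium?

This draft never establishes where its reporter ends up. Entering a cell or organelle does not guarantee settling in the working compartment. In darkened leaf cells, a protein can enter chloroplasts yet miss their internal membranes, probably for lack of a light-driven gradient.

Here, dye outside the cytosol would make an active extract look inert. Cultured locust neurons quickly sequester and extrude several common AM dyes, so flat traces would be inconclusive. Revise as follows.

1. Start with Cal-520 AM, which loads these neurons well, at 8 µM for 90 minutes at 30 °C.
2. Check that fluorescence stays diffuse and steady.
3. Finish with the ionophore calcimycin at 5 µM, and accept negatives only from cells that then respond strongly.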